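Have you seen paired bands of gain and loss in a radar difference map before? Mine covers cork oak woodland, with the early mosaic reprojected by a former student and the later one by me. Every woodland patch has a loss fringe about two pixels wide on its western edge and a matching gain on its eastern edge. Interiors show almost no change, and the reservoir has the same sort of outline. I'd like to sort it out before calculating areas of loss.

That pattern is the classic sign of misregistration. Woodland is brighter than its surroundings, so loss on the west and gain on the east means the later mosaic sits about two pixels east of the earlier one. The reservoir, being dark, should show the reverse, with gain on its western shore and loss on its eastern one.

To find which layer moved, overlay both, plus the original tiles, on an orthophoto or Sentinel-2 image. Check the dam wall and other fixed features on flat ground, since shorelines move with water level. The likely causes, in order, are these:

- The two reprojections differ. A wrong datum transformation, a reassigned extent or mismatched grid origins can produce a near-constant shift, though confusing pixel centres with corners only explains half a pixel. If the originals align, this is your cause. Compare the CRS, origin and pixel size with gdalinfo.
- The source products differ in geolocation. If the originals are offset too, download both years in the same, latest processing version.
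- The terrain correction differs. Suspect this if the offset grows with elevation or relief, since DEM errors displace radar pixels roughly east or west. It needs reprocessing with one DEM, or local coregistration.

I'd redo both from the originals anyway, using one gdalwarp command with identical -t_srs, -te and -tr settings, and bilinear resampling in linear power. If an offset remains, or the originals are gone, measure it by cross-correlation in several stable windows across the map. AROSICS does this well. Apply a single shift if they agree, and aim for a residual below half a pixel, ideally a quarter.

Then difference them again and check that the paired fringes have vanished. If thin ones persist, exclude a one-pixel band along both sides of the edges and report the area excluded, since real clearing often happens there too. Don't rely on gains cancelling losses, because the fringes would still inflate your gross loss, especially in small patches.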